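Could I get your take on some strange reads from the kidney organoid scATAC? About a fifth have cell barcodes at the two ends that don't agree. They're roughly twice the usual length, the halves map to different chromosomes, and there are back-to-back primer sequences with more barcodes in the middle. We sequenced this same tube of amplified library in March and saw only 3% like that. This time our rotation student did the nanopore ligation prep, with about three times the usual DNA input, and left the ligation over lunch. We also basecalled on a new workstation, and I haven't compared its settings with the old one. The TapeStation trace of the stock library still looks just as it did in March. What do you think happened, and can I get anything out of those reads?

Most likely, amplicons joined together during the ligation. Triple input lowers the adapter-to-end ratio and can leave ends incompletely A-tailed, and the long incubation favours joining. The unchanged stock and March run argue against PCR chimeras.

Search the junctions for nanopore adapter to rule out the workstation:

1. If it is mostly absent, they are ligation concatemers. Return to the usual input and a ten-minute ligation.
2. If it is present, separate molecules were reported as one read. Basecall again with read splitting on, matching March's settings.

Either way, most are recoverable. Split at the back-to-back primers, keeping each half's own barcodes, then remap and deduplicate. Keep pieces whose end barcodes agree, and exclude the unsplit reads from variant calling, where they would mimic translocations.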